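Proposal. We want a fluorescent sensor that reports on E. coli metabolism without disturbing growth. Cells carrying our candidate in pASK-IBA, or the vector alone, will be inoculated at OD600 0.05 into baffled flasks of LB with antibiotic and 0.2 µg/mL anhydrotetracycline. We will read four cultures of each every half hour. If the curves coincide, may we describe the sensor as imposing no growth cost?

Review. Coinciding curves would show that the sensor equals a reference whose own harmlessness you have not tested. Two treatments that both depress a measurement can agree perfectly. In RNA interference screens, for example, a control RNA meant to silence nothing can lower reporter expression, possibly through a chance match to a host gene. Test RNAs that lower it just as much are then passed as having no effect.

Here, any slowing of the vector-only flasks would likewise flatter the sensor, and you might build later experiments on a protein that burdens its host.

This is a known hazard of your schedule. Adding anhydrotetracycline at the outset can inhibit cells that carry the vector with no insert. The mechanism is unknown, and testing the inducer on plasmid-free cells would miss it, because they grow normally. Withhold inducer until OD600 0.5, where it has been found to spare the empty vector yet still expose inhibitory proteins. Then divide each culture between 0.2 µg/mL inducer and solvent, and follow both for four hours. If induction changes neither strain's curve, and the sensor is made, report no detectable cost within that short window.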